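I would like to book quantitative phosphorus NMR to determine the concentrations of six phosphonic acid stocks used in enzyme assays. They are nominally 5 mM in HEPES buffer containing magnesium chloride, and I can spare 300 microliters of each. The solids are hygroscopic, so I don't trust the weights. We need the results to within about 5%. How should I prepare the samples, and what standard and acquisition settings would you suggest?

Use an internal standard and add EDTA, since magnesium binding can broaden the peaks. Within 5% is realistic.

- Mix 300 µL of stock, 60 µL of D2O, 50 µL of 30.0 mM standard and 190 µL of pH-matched EDTA solution providing twofold excess over magnesium.
- Use certified phosphonoacetic acid, neutralized, or trimethyl phosphate if peaks overlap.
- Acquire with inverse-gated proton decoupling, a calibrated 90° pulse and the transmitter midway between the peaks.
- Measure T1 on one sample and wait at least five times the longest value, provisionally 30 seconds.
- Aim for signal-to-noise above 100. Book 1 to 2 hours each for 128 to 256 scans.

Each stock concentration is 5.00 mM times the analyte-to-standard integral ratio, per phosphorus. Check for precipitate before sampling, because magnesium phosphonates can settle out.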